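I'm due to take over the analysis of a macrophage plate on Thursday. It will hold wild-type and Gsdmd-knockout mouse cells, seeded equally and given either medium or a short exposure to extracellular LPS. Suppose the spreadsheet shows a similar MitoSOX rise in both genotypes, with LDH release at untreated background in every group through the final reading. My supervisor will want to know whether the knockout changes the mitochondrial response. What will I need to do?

My first thought is whether these wells are comparable. With a gasdermin D knockout, matching whole-well signals can be deceptive if the wild-type cells are lysing and the knockouts are largely spared. Here, LDH stays at background in both genotypes right through the measurement. Lysis is negligible, and I can take the fluorescence comparison as it stands.

That makes this an ordinary analysis. I'll remove the blank, collapse technical replicates to one mean per independent preparation, and express the signals relative to untreated cells. Next I'll run a two-way ANOVA on genotype and LPS treatment, adjusting the planned comparisons by Holm's method. The interaction is what my supervisor is asking about, because it tests whether the rise differs between genotypes. I'll include its confidence interval to show how large a difference the data allow.

The figure will show individual preparations, with the existing LDH values underneath. If the statistics agree with the apparent overlap, I'll write that deleting Gsdmd made no detectable difference to the MitoSOX response under this LPS exposure.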